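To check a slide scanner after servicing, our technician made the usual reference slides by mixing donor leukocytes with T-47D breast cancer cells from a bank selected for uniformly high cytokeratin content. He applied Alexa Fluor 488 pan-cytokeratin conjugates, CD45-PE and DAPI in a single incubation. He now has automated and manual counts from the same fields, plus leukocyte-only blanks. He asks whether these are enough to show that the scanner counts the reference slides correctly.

A cell's cytokeratin signal depends on how much protein is available to bind antibody. When there is very little, even broad mixtures of direct conjugates miss most cells, and a bright secondary is needed. These reference cells were selected for high cytokeratin content, so his single incubation is adequate and nothing needs restaining.

He should compare automated and manual counts of nucleated, cytokeratin-positive, CD45-negative cells and inspect the blanks for false calls. If both meet the usual tolerances, he can sign off the scanner check for these slides.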